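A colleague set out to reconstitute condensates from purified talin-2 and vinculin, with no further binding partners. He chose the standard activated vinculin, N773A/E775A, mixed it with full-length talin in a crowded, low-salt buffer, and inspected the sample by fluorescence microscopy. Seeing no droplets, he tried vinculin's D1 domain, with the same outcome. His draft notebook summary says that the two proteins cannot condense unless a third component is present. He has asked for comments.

The conclusion does not follow, because neither reagent would be expected to work. "Activated" describes the double mutant's behaviour in binding assays. Vinculin is clamped shut at two head–tail interfaces, and he has weakened only one, which is insufficient when talin is also autoinhibited. D1 avoids the clamp but probably lacks the means to join talin dimers. The two blank samples therefore do not corroborate his claim.

The informative experiment uses intact human vinculin bearing K944Q, R945Q and K1061Q on top of N773A and E775A. He should premix it with dimerisation-competent talin-2 at equal concentrations, initially covering 1 to 6 µM, and dilute into his buffer with stock salt taken into account. After sixty minutes at room temperature, he should total the droplet volume and test for fusion and recovery from photobleaching. A further A50I substitution, which prevents talin binding, ought to remove the droplets.

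Any revised summary should state the buffer and construct. The dependence on releasing both interfaces may not hold in other solutions or in cells.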